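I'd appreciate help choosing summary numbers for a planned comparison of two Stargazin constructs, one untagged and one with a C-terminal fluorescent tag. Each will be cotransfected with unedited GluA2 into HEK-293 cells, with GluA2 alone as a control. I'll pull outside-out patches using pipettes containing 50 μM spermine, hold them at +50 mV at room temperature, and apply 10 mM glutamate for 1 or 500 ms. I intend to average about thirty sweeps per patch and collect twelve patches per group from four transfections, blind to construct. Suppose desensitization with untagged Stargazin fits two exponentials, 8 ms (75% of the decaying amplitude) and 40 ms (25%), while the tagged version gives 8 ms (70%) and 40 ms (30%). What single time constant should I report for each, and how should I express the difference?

Let's start with what one number should capture. If we weight each time constant by its share of the decaying amplitude, we get the area under the normalized decay. Untagged gives 0.75 × 8 + 0.25 × 40 = 16.0 ms, and tagged gives 0.70 × 8 + 0.30 × 40 = 17.6 ms.

Could holding at +50 mV distort that comparison? Spermine strongly blocks unedited GluA2 there, and Stargazin relieves the block, so we enrich for the receptors we want. Voltage can also modestly change gating, so our absolute values may differ from those at negative potentials. But both constructs experience the same voltage. To mislead us, it would have to affect them differently, and we have little reason to expect that from a tag on the cytoplasmic tail.

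Could the tag instead reduce expression or association? That would leave more Stargazin-free receptors, but spermine suppresses their contribution, and they would speed the decay. We see slight slowing, so this is an unlikely explanation.

We should therefore report amplitude-weighted desensitization time constants of 16.0 ms untagged and 17.6 ms tagged, at +50 mV. The difference is 1.6 ms, or 10% slower, arising from a five-percentage-point shift toward the slow component with both time constants unchanged. We calculate this per patch from the 500 ms responses, fitting a steady-state offset, and give the difference with its confidence interval alongside the components. The 1 ms responses describe deactivation separately. A shift this small could easily fall within patch-to-patch scatter, so we would describe the kinetics as similar unless the interval supports more.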